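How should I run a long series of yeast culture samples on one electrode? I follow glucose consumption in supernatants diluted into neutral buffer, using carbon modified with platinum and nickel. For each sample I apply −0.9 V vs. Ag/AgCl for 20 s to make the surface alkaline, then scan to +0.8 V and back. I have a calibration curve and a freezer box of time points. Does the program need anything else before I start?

Best answer: Add about −0.2 V for 60 s after every scan, before changing the solution. Otherwise the response fades, and your yeast will seem to consume extra glucose. Your platinum mainly supplies hydroxide, while nickel oxidizes the sugar. The resulting gluconate probably clings to oxidized nickel and lets go at mildly negative potentials. Don't borrow oxidative cleaning from platinum protocols, because even 0 to +0.2 V worsens reuse. Your −0.9 V pulse won't prevent the fading either. These settings have limited testing, so check them by repeating your highest standard.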